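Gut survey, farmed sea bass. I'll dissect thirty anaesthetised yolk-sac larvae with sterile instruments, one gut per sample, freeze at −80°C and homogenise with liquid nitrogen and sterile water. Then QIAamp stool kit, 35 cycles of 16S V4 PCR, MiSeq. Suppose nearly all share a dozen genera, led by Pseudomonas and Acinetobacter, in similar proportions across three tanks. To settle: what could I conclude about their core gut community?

Let's start with what a stool kit expects. Faeces contain roughly ten to a hundred billion bacteria per gram, so the method can afford to lose DNA during inhibitor removal, and the traces of bacterial DNA in its reagents hardly register.

Our material lacks that margin. A yolk-sac sea bass larva is a few millimetres long, has not begun feeding and, for its first few days, has no open mouth. Its gut might hold anywhere from almost no bacteria to a few thousand, as a rough estimate, and we will lose some during grinding and extraction. Meanwhile, the kit, water, liquid nitrogen and tools could plausibly contribute hundreds to thousands of 16S copies, since sterile does not mean DNA-free. Background could therefore equal or exceed our signal, and 35 cycles can turn it into a convincing library.

Now we look at the pattern. Pseudomonas and Acinetobacter are classic reagent and water contaminants. Both also occur in fish, so their names alone settle nothing, and a shared water supply could make tanks alike. However, early colonisation tends to be patchy between individuals, whereas the same reagents in every tube would readily give the same dozen genera in similar proportions. With no blanks, we cannot separate those explanations.

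We therefore could not claim a core gut community, and the likeliest reading is that much of this profile is shared contamination. We should carry mock dissections through the same water, nitrogen, kit lot and sequencing, alongside PCR blanks and a diluted mock community. Before committing all thirty larvae, we should use 16S qPCR to see whether single guts clearly exceed the blanks. If they do not, we can pool guts and use a low-biomass extraction. Genera that rise above background can then be compared with tank water, with FISH on sections to confirm that bacteria are actually inside the gut.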